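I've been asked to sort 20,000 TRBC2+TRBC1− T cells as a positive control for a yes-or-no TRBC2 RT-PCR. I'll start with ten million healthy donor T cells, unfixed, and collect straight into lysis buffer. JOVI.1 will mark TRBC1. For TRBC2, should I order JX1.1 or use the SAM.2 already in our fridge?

RNA damage would be the standard concern, but live cells going directly into lysis buffer take care of it. The choice does involve a gate that faintly labelled cells may never reach, and such gates understate a population. SAM.2 can miss TRBC2 cells that JX1.1 finds, and dividing by single positives doesn't repair the count. Labs disagree on this, so for a frequency I'd check our dual stain on healthy donors, with TRBC1 subtraction as a fallback only for cleanly split healthy cells.

But nobody wants a frequency from this sort. Even if only a third of the T cells enter my gate, that's over three million candidates for 20,000 places. Nearly all healthy TRBC1-negative αβ cells express TRBC2, so those I collect will supply the transcript however many dim ones go to waste. I'll use the SAM.2 and sort as usual.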